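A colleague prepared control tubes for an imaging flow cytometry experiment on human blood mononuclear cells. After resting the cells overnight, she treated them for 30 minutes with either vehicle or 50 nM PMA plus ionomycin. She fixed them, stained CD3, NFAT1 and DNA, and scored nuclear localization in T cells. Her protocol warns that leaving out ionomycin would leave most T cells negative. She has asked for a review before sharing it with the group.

Keep the ionomycin, and keep the warning. That prediction would be wrong in a 30-minute IκBα or phospho-p65 assay, where PMA by itself activates NF-κB throughout the T and B cell populations through protein kinase C. Her antibody, however, detects NFAT1. This factor enters the nucleus after dephosphorylation by calcineurin, which depends on a rise in intracellular calcium. Ionomycin supplies that rise, whereas PMA does not. The combined stimulus is an appropriate positive control, and she can go on scoring nuclear localization against vehicle as written.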